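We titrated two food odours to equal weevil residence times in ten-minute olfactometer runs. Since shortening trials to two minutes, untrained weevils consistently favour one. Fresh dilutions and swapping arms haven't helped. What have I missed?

Most likely, you balanced the odours for a ten-minute average, and that balance doesn't hold for the first two minutes. Short trials mostly measure the initial approach, whereas longer ones include habituation and exploration, so an early lead for one odour can cancel out later. The titration may even have created that lead: if one odour holds weevils longer, you would tend to dilute it until fewer enter it first.

If you have the original recordings, score them in two-minute bins, noting first entries and stay lengths separately. Otherwise, film about 20 untrained weevils for ten minutes.

- If the bias appears early and then fades or reverses, titrate again using two-minute trials and the readout you will use in the experiment. Try the favoured odour at a half, a quarter and a tenth of its present concentration, then confirm the best match with 30 to 40 fresh animals. Check that both odours still beat solvent alone.
- Before titrating, try running the odours for five minutes before release. If that removes the bias, one was probably slower to reach a steady concentration, and you only need to standardise the wait.
- If the bias now lasts all ten minutes, something else has changed, so check starvation time, age, rearing food and the odour stocks.

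Start the clock when each weevil leaves the release zone, because hesitation takes up much of a short trial. If a stable balance proves elusive, return to ten minutes, or train separate groups to each odour and measure learning as the difference between them.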